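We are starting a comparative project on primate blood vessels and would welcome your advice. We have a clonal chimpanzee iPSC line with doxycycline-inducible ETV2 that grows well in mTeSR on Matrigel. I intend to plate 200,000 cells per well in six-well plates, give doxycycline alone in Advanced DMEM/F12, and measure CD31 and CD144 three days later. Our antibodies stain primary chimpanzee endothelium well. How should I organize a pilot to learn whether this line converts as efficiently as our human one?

Change the induction medium to plain DMEM/F12 and seed about ten times as many cells. Otherwise, poor conditions could look like a species difference.

In human cells driven by ETV2 alone, Advanced DMEM/F12-based medium can leave the majority unconverted, whereas dense cultures in plain medium usually exceed 95% double-positive. The Advanced formulation contains insulin, which lowers purity. It is not the only factor, since mTeSR also has insulin and does considerably better, though still less well than plain medium. This knowledge comes from very few human lines, so your pilot must establish whether it carries over to chimpanzee cells.

1. Dissociate both lines to single cells. Plate 1, 2 and 3 million per Matrigel-coated well in mTeSR with 10 µM Y-27632.
2. Photograph the wells a day later. You want an almost continuous monolayer.
3. Wash off the maintenance medium and add plain DMEM/F12 with 1 µg/mL doxycycline. Use no serum, growth factors, ITS or standard B-27. Include a well in Advanced DMEM/F12 at 2 million cells to check the medium effect in your species.
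4. Refresh the media at 24 and 48 hours. Expect the plain wells to lose cells, and do not enrich the feed to compensate.
5. At 72 hours, look for cobblestone cells throughout and note any colony-like aggregates. Detach with Accutase, count and stain.
6. Report purity alongside yield, which is viable cells harvested × double-positive fraction ÷ cells seeded. Use yield to plan later plate numbers.
7. Complete three independent runs before choosing a density or a pass mark.

If conversion is weak, examine the formulation and starting confluence first. If you are simply short of cells, try two further days on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, and analyze that harvest separately. Any claim about species will need several clones from each, because clones themselves can differ.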